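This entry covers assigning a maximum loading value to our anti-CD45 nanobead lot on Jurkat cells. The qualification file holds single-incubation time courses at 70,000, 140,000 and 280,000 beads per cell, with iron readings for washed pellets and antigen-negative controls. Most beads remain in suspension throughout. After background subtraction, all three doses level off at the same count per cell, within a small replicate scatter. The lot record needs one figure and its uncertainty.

Most people would fit the curves and record the plateau, and that is correct here. A single incubation can understate capacity when the beads that bind well run out, even with plenty of others free. In that event, more beads give a higher plateau. This lot gives the same plateau across a fourfold dose range, so supply is not limiting and repeated loading with fresh beads is unnecessary.

1. Convert iron to bead counts using standards containing cells, because cell material can affect the assay.
2. Divide by the number of cells recovered, so that washing losses do not lower the result.
3. Subtract the antigen-negative value for each dose and time, because background depends on both.
4. Fit b(t) = A(1 − exp(−kt)) with a shared A and a separate k for each dose, since concentration changes how quickly the surface fills.
5. Inspect the residuals, because a systematic misfit can bias A.
6. Enter A as capacity, with a confidence interval from independent replicates. Name the cell line, since the value depends on it.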